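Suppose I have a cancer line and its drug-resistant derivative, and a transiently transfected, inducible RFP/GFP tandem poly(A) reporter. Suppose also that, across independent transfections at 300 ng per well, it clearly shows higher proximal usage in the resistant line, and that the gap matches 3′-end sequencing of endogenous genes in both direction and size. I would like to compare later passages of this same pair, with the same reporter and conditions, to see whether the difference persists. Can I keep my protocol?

Yes. There is a situation in which you would change it: transient reporters understate the difference between HepG2 and HeLa, and integrating them with piggyBac gives a clearer gap in the direction of endogenous genes. That makes integration the default for comparing such lines when all you know is that the plasmid responds to site strength or an inhibitor within each one.

On your supposition, you know much more. Your transient reporter already gives the direction and size of the endogenous difference for the very pair you want to compare. It is therefore not understating that difference, and integration would have nothing to recover. Proceed as follows.

1. Keep the same construct, plate format, transfection reagent and 300 ng dose, since the agreement with RNA applies to those conditions.

2. At each passage you want to examine, transfect the parental and resistant cells side by side. Include a control lacking the proximal site in both lines to provide their baseline colour ratios.

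3. Induce with your established timing and inducer concentration. For a doxycycline cassette, 2 µg/mL for 24 hours is a workable setting, but there is no reason to alter one that already serves you.

4. Run flow cytometry with consistent settings, and gate on live cells positive for both colours.

5. Calculate log2(RFP/GFP) and read each line against its own control. With RFP ahead of the proximal site and GFP after it, a higher value means more proximal usage.

6. Repeat with independent transfections and follow the gap between the lines across passages, judging any change against the spread among replicates.

A different pair of lines or a new promoter would need its own comparison with endogenous RNA. For this pair and this construct, carry on with transient transfection and skip the stable pools.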